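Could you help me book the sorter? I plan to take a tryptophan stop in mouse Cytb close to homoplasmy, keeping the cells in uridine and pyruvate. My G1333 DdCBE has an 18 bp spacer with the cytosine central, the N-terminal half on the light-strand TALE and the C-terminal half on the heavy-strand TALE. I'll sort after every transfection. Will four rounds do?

Losing respiration-deficient cells is the usual fear, but your supplements support their growth. Your timetable depends more on which partner carries which half. When an enzyme assembles from tethered fragments, exchanging them can change which side of the substrate it works on, probably by turning it.

A tryptophan stop in Cytb requires editing the heavy strand, and your arrangement favours the light one. Each round is likely to achieve less than it could, so four may leave you well short.

Put G1333-C on the light-strand TALE, opposite the cytosine, and G1333-N on the heavy-strand TALE. Confirm this against your present pair in sorted cells after a week. If your best pair reaches 40–70% per round, book about four rounds. Check off-target editing across the mitochondrial genome first. If it is high, a 3′ ribozyme plus T2A linkage can bring it to about background, but remeasure on-target editing before fixing dates, since that may fall too.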